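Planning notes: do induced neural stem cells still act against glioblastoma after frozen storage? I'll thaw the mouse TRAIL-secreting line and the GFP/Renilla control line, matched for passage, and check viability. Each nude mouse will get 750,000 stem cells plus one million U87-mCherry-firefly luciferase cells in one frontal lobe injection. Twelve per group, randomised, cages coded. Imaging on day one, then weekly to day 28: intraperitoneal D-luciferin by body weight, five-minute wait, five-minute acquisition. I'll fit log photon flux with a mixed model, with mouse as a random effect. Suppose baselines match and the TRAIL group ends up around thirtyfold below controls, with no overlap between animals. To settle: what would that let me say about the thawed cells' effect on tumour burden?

Firefly flux should track the number of living U87 cells. The reaction needs ATP, so dead cells contribute essentially nothing, and Renilla uses coelenterazine, so the control stem cells won't light up with D-luciferin.

Flux also depends on substrate delivery, reporter output per cell and the tissue the light passes through. Could those produce this gap between tumours of equal size? They would have to differ about thirtyfold, and consistently by group. Both groups get the same tumour line at the same site, with the same dose by weight and the same timing. Five minutes after injection the signal is probably still rising, but that applies to both. A poor intraperitoneal injection gives an occasional low reading, and wouldn't pick out the same twelve coded mice. Matching baselines argue against a starting difference in implantation or depth. Later differences in perfusion or absorption might plausibly shift the signal by roughly twofold or a few-fold, and the hypoxia and necrosis of large tumours would tend to dim the controls, understating the benefit. TRAIL triggers apoptosis, so light lost through its action is the very effect I'm trying to measure. None of this comes close to explaining thirtyfold with no overlap.

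Randomisation, matched passage and a control line that has also been thawed leave TRAIL secretion as the explanation for the difference. From the mixed model, I'll report the group-by-time effect and the day 28 ratio of geometric means with its confidence interval. Thirtyfold is about 1.5 log10 units, or roughly 97% less signal.

I could say that the TRAIL-secreting cells retain strong antitumour activity after frozen storage. When co-implanted with U87 cells, they greatly reduce viable tumour burden relative to control stem cells, by around thirtyfold at day 28 as measured by bioluminescence.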